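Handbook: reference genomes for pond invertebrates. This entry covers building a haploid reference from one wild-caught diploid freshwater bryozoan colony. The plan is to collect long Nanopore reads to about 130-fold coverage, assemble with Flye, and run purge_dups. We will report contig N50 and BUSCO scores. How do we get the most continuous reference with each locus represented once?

Most people purge once and stop. If that suffices, keep the result. However, many redundant allelic contigs (haplotigs) can survive, and purging rebuilds nothing. If they persist, proceed as follows.

1. Flag haplotigs with purge_dups, rechecking cutoffs each round because depth falls.
2. Align reads with LAST and last-split to the whole assembly, haplotigs included, so each gets a unique placement.
3. Remove the haplotig reads and reassemble from scratch, so contigs are rebuilt.
4. Repeat until none are flagged, saving every assembly.
5. Choose the round that best balances contiguity and low BUSCO duplication, since the last need not be best. Reject appreciable completeness losses.

In small tunicate genomes assembled from deep Nanopore data, this clears flagged haplotigs and typically lengthens contigs early. It is untested against re-purging and joining, and bryozoans could lose real sequence.

Therefore, map all original reads back. Unspanned joins or new double-depth regions call for restoring reads or using an earlier round. Adopt your choice if it beats the re-purged, unjoined first draft. Otherwise, keep that draft.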